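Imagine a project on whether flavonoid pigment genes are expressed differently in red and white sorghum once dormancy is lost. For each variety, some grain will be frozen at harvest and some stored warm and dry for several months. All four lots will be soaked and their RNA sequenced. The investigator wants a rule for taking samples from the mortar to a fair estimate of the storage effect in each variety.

Most people would begin by rejecting every extract with an RNA Integrity Number (RIN) below 7 or 8. That works when low scores are accidents scattered across treatments. However, in at least one red rice, seed afterripened dry for 16 weeks at 30 °C and then imbibed scores about two units below dormant seed, while germinating fully. Whether sorghum does likewise has to be measured, and the procedure follows from that need.

First, define the gap for each variety as G = mean dormant RIN − mean afterripened RIN. A cutoff lying between those means preferentially removes afterripened samples, perhaps all of them. Estimate G early by extracting the lots side by side after the intended soak, and ask the facility beforehand to take scores near 6. If G is about zero, the ordinary rule is adequate.

Second, a score reflects both the grain and its extraction. A protocol that harmed only afterripened material would give repeatable low values beside excellent controls, just as previously damaged RNA would. To probe this, hold the powder constant and change the method. Re-extract both lots with another protocol suited to starchy grain. If the low scores recover, use it for all lots and keep the cutoff.

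Third, if dormant scores stay high and afterripened scores stay around 6–7, discarding the latter leaves nothing to compare. Red rice RNA in that range can give usable libraries, which makes proceeding reasonable. Avoid adding another difference between groups: use, for instance, the TruSeq RNA kit and 1 µg of total RNA throughout.

Fourth, distortion could be broad or local. Look for the broad kind in detected transcript numbers, top transcripts and clustering. Look for the local kind in read coverage along chalcone synthase and the other pigment transcripts of interest.

Finally, a persistent G means that integrity changes together with dormancy status. For any variety in that position, sequence both lots, estimate the storage effect and report the confound beside the estimate.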